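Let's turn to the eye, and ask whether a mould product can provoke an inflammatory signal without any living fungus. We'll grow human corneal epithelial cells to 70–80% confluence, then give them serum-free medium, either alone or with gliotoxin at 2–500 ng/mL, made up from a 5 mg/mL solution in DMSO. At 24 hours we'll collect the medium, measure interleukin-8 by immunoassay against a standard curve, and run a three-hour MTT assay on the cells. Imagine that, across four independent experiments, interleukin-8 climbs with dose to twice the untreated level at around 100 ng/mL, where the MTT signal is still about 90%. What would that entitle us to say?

Suppose we announced that gliotoxin raises interleukin-8 and later proved wrong. What could have slipped past a good standard curve and a healthy MTT signal?

Working back to the dosing step, we find that our untreated wells lack DMSO as well as gliotoxin, so a solvent effect would climb with dose unnoticed. But going from 5 mg/mL to 100 ng/mL is a 50,000-fold dilution, leaving 0.002% DMSO. Even our top dose carries only 0.01%. Solvent effects generally become a concern at tenths of a percent and above, so this is a very unlikely explanation.

Could injury have fooled us instead? MTT measures the metabolism of the whole well and can miss a small dying population that spills its contents. However, epithelial cells mostly make interleukin-8 on demand and export it, keeping little in store. For leakage to double our reading, roughly a tenth of the cells would have to contain as much as the entire culture secretes in a day. That is implausible, and a slight loss of cells would, if anything, make us underestimate output per cell. Sublethal stress may well drive the secretion, but that would still be a real inflammatory signal.

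We might also hesitate because gliotoxin can inhibit NF-κB, which helps drive interleukin-8 transcription. That action would push our reading down, though, so it cannot manufacture a rise. Gliotoxin also causes redox stress, and stress kinases offer a plausible route to more interleukin-8 at our roughly 0.3 µM dose.

We are therefore entitled to say that gliotoxin, without living fungus, raises interleukin-8 release from cultured human corneal epithelial cells in a dose-dependent way, reaching about twofold at 100 ng/mL after 24 hours in serum-free medium, with little loss of metabolic viability. The pathway involved, and whether this would inflame an intact eye, remain separate questions.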